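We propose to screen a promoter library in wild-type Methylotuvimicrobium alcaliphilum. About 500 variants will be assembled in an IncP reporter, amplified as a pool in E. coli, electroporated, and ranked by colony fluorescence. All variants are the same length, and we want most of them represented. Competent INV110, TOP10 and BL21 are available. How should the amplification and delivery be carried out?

Bias towards smaller plasmids is a common library worry, but these are equal in size.

The intermediate host does more than copy the pool. It also sets the methylation that the final host encounters, and an unsuitable pattern can exclude DNA wholesale, possibly by leaving it open to nucleases. In this species, plasmid made without Dcm, or without both Dam and Dcm, can produce no colonies. Choosing INV110, or by inference BL21, could waste the entire library.

1. Amplify the pool in TOP10, which is Dam⁺ Dcm⁺.
2. Pilot one aliquot beside a known vector from TOP10 and a no-DNA control.
3. Confirm colonies by PCR and check that coverage is feasible: a one-microgram pulse may give only a few to a few dozen colonies, so several transformants per variant could take a hundred pulses or more, or call for a smaller library.
4. If yields remain too low, try a recipient cured of its native plasmid, which may compete with IncP vectors. The benefit for electroporation is inferred, and changing to conjugation alone may not help.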